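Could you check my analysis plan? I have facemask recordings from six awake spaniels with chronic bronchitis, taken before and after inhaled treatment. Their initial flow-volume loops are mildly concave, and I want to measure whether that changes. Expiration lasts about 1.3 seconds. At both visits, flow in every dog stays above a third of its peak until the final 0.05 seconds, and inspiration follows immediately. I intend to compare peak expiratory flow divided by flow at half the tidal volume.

Go ahead with that ratio. Loops can mislead when a dog empties quickly and then spends most of expiration moving very little air, as can happen in severe bronchial collapse. Such a tail has to be measured against time. Your spaniels maintain substantial flow almost until inspiration, so there is no tail for the volume axis to hide. Calculate the ratio on five to ten steady breaths per visit, take the median, and compare each dog with itself. View the loops alongside the ratios to confirm any change in concavity.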